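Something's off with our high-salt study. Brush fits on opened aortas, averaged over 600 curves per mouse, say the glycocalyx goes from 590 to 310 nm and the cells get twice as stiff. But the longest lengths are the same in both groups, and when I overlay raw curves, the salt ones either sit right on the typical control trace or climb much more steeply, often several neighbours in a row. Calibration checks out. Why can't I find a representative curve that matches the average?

Your salt curves almost certainly come from two populations, and the average falls in the gap between them. Unchanged maximum lengths and runs of steep neighbours suggest normal surface interrupted by bare patches. Bare cells often stiffen with depth, which the model reads as a short brush on a stiff cell, so averaging makes lost coverage look like thinning and inflates stiffness.

There are three main candidates for the patches:

- Cells may have lost their coat, which is my first bet. Expect intact junctions with patchy WGA or heparan sulfate staining.
- Endothelium may be missing, through salt injury or dissection, exposing stiff matrix. Look for gaps in en face CD31 and nuclear staining, and analyse those areas separately.
- Tissue may have dried or deteriorated during measurement. Steep curves would then cluster near cut edges or late in sessions, so sample centrally and shorten the runs.

Start with the data you have. Plot length histograms and log length against log high-load modulus for each mouse. If two clusters appear, classify curves blind with a two-component Gaussian mixture and map them by position and acquisition order. For the short, stiff cluster, discard length and grafting density, and refit with Hertz near contact before trusting the doubled stiffness.

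Report the covered fraction per mouse, length from covered sites only and stiffness within each class, using mice as your replicates. Until staining confirms it, "bare" only means no mechanically detectable brush. Show one representative curve from each class beside a map.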